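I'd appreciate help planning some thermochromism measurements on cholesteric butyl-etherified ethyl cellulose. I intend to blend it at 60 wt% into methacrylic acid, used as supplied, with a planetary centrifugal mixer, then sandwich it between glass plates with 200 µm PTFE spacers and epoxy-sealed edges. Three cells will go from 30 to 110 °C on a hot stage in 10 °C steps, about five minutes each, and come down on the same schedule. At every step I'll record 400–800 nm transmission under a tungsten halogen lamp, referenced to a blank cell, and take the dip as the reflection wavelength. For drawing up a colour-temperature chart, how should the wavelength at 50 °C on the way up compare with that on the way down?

Let's begin with what makes the dip. At normal incidence, its wavelength is the mean refractive index times the helical pitch. The index changes little, so we are mainly following pitch, which depends on temperature and composition. Neither ingredient absorbs appreciably in the visible. If the helix disappeared, we would see a flat spectrum or a sloping scattering background, so we should accept only a distinct notch. A missing notch could also mean that the band has left our range.

Could heating change the solvent permanently? Methacrylic acid can polymerise, which would shift or freeze the pitch. However, as supplied it normally contains an inhibitor, and we add no initiator. That inhibitor needs oxygen, which is limited in a sealed cell, so hours of heating would worry us. Here we spend only about fifteen minutes at 100 °C or above, under a lamp with little ultraviolet, so substantial conversion is unlikely. Evaporation would also shift the colour, but we are about 50 °C below boiling and measuring far from sealed edges. The epoxy should be fully cured, and a leak should show as bubbles or a colour gradient at the rim.

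Could the helix lag behind the stage? A thin cell equilibrates thermally well within five minutes, although a viscous polymer solution adjusts its twist more slowly. That could leave the cooling reading slightly displaced towards the hotter value. We can size this by holding one cell longer at 50 °C: lag fades with time, whereas a composition change leaves a lasting offset. We should also let the loading shear relax before starting.

So we expect approximately the same wavelength at 50 °C in both directions, with the band most likely moving to the red on heating and returning on cooling. Once the return to 30 °C reproduces the starting spectrum, we can use one colour-temperature curve, with any small gap between branches as its uncertainty.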